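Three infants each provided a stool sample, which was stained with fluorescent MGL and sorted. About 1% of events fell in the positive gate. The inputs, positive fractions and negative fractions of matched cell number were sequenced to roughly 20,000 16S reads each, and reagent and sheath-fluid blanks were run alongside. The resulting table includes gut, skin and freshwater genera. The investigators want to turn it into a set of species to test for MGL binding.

Let a taxon make up a share u of the input, and let its cells enter the positive gate with probability b. If a proportion f of all events is positive, its share of that fraction is p = u × b / f. Rearranging gives b = f × p / u.

With f = 0.01, sorting can concentrate a taxon a hundredfold. A perfect binder at one cell in 100,000 would average 0.2 input reads but 20 positive reads. It would usually be missing from the input, so the customary filter would delete it. Nothing in the equation depends on origin, and an intact contaminant that binds is concentrated too. The procedure follows from this.

1. Score taxa only where u is reliable, requiring detection in all three inputs and more than 0.1% in two. Rank by mean b and check that it does not track u.

2. Keep a second list of taxa undetected in the inputs but recurring in positive fractions, ideally all three. Leave them unscored, because a pseudocount for u would determine b.

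3. Reagent DNA also recurs, but does not follow the gate. Demote taxa with similar levels in blanks or matched negative fractions, and never for habitat alone.

4. Culture from both lists, since only a direct test establishes binding. Choose by sequence variant and test every species that a variant matches.

5. Run flow cytometry at the sorting concentration and across a titration, with unstained and detection-antibody-only controls. Require inhibition by 100 mM GalNAc and by 10 mM EGTA. Treat unblockable staining as nonspecific.

6. Report second-list successes as binders detected only after sorting. Residence in the infants needs independent evidence, such as targeted qPCR on the stool. Negative cultures remain inconclusive because glycans vary with strain and growth conditions.

This arithmetic shows how binders get missed. How often that happens is poorly established, and testing both lists is the way to find out for these samples.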